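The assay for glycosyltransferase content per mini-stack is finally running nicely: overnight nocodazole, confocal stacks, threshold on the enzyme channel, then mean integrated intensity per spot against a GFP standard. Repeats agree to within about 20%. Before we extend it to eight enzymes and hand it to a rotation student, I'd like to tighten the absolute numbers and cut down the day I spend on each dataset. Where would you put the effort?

I'd put it into what counts as one mini-stack, since repeatability won't reveal that bias. Stacks can stay paired after overnight nocodazole, and if half your spots are pairs, the mean is 1.5-fold too high.

1. Segment on an independent marker, such as GM130 or giantin, dilating the masks to capture the whole stack. Thresholding on the enzyme misses dim stacks and biases each enzyme differently.
2. Pairing may not hold everywhere, so check it and single-stack length (roughly 0.6 μm) once by super-resolution or EM. Assign each deconvolved, undilated spot max(1, round(length/single-stack length)) stacks, then divide summed enzyme by summed stacks. Cross-check against singles alone.
3. Verify the standard with a particle of known GFP copy number under matched conditions. Allow for immature GFP and any untagged enzyme.
4. Script segmentation, local background subtraction and export in Fiji or Python, with overlays for quick review.

Have the student reproduce an existing dataset first, and include your current enzyme in every session as a reference.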